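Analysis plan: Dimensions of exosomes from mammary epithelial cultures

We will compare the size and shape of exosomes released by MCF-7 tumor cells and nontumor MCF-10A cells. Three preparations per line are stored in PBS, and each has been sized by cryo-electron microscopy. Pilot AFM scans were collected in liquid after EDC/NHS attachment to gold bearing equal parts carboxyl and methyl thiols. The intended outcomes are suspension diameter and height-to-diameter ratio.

AFM dimensions arise only from vesicles that attach and survive, in the shape the support imposes. Our pilot surface can flatten exosomes, especially softer ones, and roughly halve their volume-equivalent diameter, possibly through rupture or selective capture. Calculation cannot restore those losses.

Primary measurements will therefore use poly-L-lysine/glutaraldehyde mica, where we expect denser coverage and taller particles. Fresh mica will receive 0.01% poly-L-lysine, 0.2% glutaraldehyde and then exosomes, for 30 minutes apiece, with pH 7.2 PBS washes after each. Tapping-mode imaging in PBS will follow within a day.

We will record height H and half-height width W for about 100 particles per preparation. For rounded particles much taller than the tip radius r, diameter is D = W cos θ − 2r(1 − sin θ), with θ the tip half-angle. Suspension diameter is (D²H)^(1/3).

Because support for this choice is thin, acceptance requires agreement with cryo-electron microscopy, including the large particles. We will also plot H/D against suspension diameter, reading a negative slope as greater flattening of larger vesicles. Shapes will be reported as immobilized.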